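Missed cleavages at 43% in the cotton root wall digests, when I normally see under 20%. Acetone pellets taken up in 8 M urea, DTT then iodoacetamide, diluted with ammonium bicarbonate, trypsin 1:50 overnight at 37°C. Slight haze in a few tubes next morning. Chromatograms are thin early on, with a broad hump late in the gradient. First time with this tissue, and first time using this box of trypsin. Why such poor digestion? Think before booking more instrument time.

My best bet is phenolic carryover inhibiting the trypsin. Cotton roots are rich in condensed tannins and gossypol, which bind protein and can survive acetone precipitation. That would explain the late hump, with protein aggregates giving the haze and poor digestion leaving few early peptides. Next is insufficient dilution, since urea should be around 1 M and the pH near 8. The new trypsin is third, as it could leave a hump of undigested protein too.

I can separate these with one gel. I'll digest 10 µg of BSA with the new trypsin, with a trusted lot, and with the trusted lot plus cotton sample, all at matched urea concentration beside an undigested control. If only the new lot fails, I replace it. If adding cotton blocks digestion, it needs cleanup. Meanwhile, I'll check my dilution arithmetic and spot a leftover digest on pH paper.

Assuming it is the tissue, I'll grind with PVPP at 0.1 g per gram and 10 mM ascorbate, then extract the wall eluate with Tris-buffered phenol. I'll precipitate with five volumes of 0.1 M ammonium acetate in methanol overnight at −20°C, wash twice with that and once with 80% acetone, and dry only briefly. After reduction and alkylation, I'll use Lys-C at 1:100 for three hours in 4 M urea, then dilute to 1 M for trypsin at 1:50 overnight. If the pellets resist dissolving, the fallback is 5% SDS and an S-Trap.

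The existing digests are worth a second dose of good trypsin, though lysines modified by gossypol may stay uncleavable. I'll book the full set only after one test injection shows under 20% missed cleavages and no hump.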